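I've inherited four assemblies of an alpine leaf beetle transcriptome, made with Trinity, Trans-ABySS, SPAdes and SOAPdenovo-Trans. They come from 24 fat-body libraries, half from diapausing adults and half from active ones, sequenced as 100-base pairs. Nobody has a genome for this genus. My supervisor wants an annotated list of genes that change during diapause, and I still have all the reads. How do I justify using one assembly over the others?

Most people would compute one read-based score and take the winner, perhaps adding a BUSCO completeness threshold. Unfortunately, picking the score comes close to picking the assembler. At default settings, RSEM-EVAL usually likes Trinity and Trans-ABySS, because it rewards completeness and its size penalty does not reliably exclude duplicated or misassembled contigs. TransRate usually likes SPAdes, and sometimes SOAPdenovo-Trans, because it rewards accuracy and leanness while forgiving broken genes. The BUSCO threshold also tolerates redundancy, so it won't rescue you.

Build your justification this way.

First, filter all four to the same minimum length, say 200 bases, and run both scores on exactly the same reads. Different groups have found different patterns, including agreement, so see what happens with your beetle.

Second, run BUSCO with an insect lineage set, and give single-copy, duplicated, fragmented and missing genes their own columns.

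Third, make the two comparisons that will carry the decision. Complete BUSCOs, together with known beetle proteins matched over nearly their whole length by one contig, show which assemblies recover intact genes. Coverage summed over contigs would flatter a fragmented assembly. Duplicated BUSCOs, together with TransRate's share of uncovered bases, show which carry surplus sequence. Read these relative to one another, as some duplication is biological.

Fourth, if the scores split, reject the obviously fragmented or incomplete assemblies. Among those left with comparable completeness, use the least redundant. You would tolerate more copies if you were hunting isoforms, and trust TransRate more if false transcripts were especially expensive.

Fifth, if every adequately complete option is bloated, cluster or filter and redo the measurements. Accept the cleanup when duplication declines and complete genes persist, even if RSEM-EVAL objects. In any finalist, look for chimeras among contigs hitting unrelated proteins.

Finally, show your supervisor both rankings and what you traded away. Present the choice as a practical judgment, since its effect on annotation and expression accuracy hasn't been established.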